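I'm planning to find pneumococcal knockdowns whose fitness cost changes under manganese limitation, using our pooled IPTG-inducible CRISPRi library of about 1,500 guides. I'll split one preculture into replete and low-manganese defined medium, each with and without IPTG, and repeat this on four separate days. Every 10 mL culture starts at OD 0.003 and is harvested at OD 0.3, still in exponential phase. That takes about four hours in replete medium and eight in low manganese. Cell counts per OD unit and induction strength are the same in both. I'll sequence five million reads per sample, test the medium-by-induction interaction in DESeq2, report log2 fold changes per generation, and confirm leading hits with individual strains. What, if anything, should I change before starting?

Going from OD 0.003 to 0.3 is a hundredfold expansion, or about 6.6 generations, in every culture. Cells per OD unit match, so the low-manganese arm takes twice as long but completes the same number of doublings. Guide depletion accumulates with doublings, and dividing by 6.6 is therefore fair to both media.

IPTG is present for twice as long in the slow cultures, which might give repression a head start. However, induction strength is equal, and existing target protein is mostly diluted by division, so the lag should be similar in generations. Unstable proteins could depart from this, but that is a matter for individual hits. Inducing dCas9 also imposes some burden, which is shared across guides and should largely disappear in normalisation. The uninduced cultures account for guide differences that arise without IPTG, although leaky repression could mute a few very sensitive targets.

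The inoculum brings manganese along with the cells, both in the liquid and in intracellular stores. That could delay limitation, but the doubled growth time shows that limitation takes hold with this protocol. Low manganese also weakens oxidative defence in an organism that makes its own peroxide. Hits related to oxidative stress would still be real consequences of the treatment, even if their products never bind the metal.

Harvesting in exponential phase at a common density limits differences in acidification and autolysis. The starting cultures should contain millions of cells, giving thousands per guide, and five million reads supply about 3,300 per guide. Neither step looks like a bottleneck. A run of 6.6 generations may miss mild or delayed defects, but it also keeps strongly depleted guides countable, which helps an interaction test.

I would run the screen as planned, with day included as a blocking term in DESeq2 because each set of four cultures shares a preculture. The individual strains already provide the right confirmation. I am fairly confident that this design will identify substantial manganese-dependent changes in fitness cost, and I see no reason to alter the culture protocol.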